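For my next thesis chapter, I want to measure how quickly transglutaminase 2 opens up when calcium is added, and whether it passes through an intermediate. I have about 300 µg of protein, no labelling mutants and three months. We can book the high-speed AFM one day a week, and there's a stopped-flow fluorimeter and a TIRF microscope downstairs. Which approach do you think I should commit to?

Commit to the stopped-flow, using intrinsic tryptophan fluorescence. It needs no labels, resolves milliseconds and keeps the protein in solution. TIRF would spend your three months on labelling, and a dozen AFM days is thin for kinetics that the surface may distort.

- First, spend about 20 µg comparing spectra with and without calcium, to confirm a usable signal.
- Excite at 295 nm and collect above 320 nm, with about 0.3 µM protein after mixing. Your 300 µg is roughly 4 nmol, enough for perhaps 60 to 80 small shots after priming losses.
- Try five or six calcium concentrations from 0.1 to 10 mM, with four or five shots each and a calcium-free control for bleaching. Include about 0.5 mM TCEP, since oxidation favours an inactive open form.
- Look for a lag or second phase, and follow its calcium dependence. A single exponential doesn't exclude a brief intermediate.

Fluorescence may report calcium binding as well as opening, so check that GTP, which stabilises the closed form, suppresses the change. Calcium-activated TG2 also crosslinks itself, so run the spent sample on an SDS gel before believing a slow phase.

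Keep 20 µg for AFM to confirm the closed and open shapes. It becomes your main method if there's no fluorescence change, while manual mixing in a cuvette will do if opening takes minutes.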